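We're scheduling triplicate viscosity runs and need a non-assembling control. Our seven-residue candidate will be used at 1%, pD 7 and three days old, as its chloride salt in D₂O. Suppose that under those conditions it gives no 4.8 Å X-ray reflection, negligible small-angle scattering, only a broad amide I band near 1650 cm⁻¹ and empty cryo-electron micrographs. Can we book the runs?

Calling something absent is unsafe when the detector recognises just one of its forms. Peptide β-sheet fibrils can lack the 4.8 Å reflection, possibly through oblique packing, and show a 6 Å peak that may reflect stacking.

Such fibrils, however, still scatter at small angles, appear in micrographs and absorb near 1620 cm⁻¹. Your candidate would do none of these under the very conditions you'll use, which is how a real failure to assemble looks.

With those results, take the missing peak at face value. Label the peptide non-assembling under these conditions, and book its three runs alongside the test samples on day three.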